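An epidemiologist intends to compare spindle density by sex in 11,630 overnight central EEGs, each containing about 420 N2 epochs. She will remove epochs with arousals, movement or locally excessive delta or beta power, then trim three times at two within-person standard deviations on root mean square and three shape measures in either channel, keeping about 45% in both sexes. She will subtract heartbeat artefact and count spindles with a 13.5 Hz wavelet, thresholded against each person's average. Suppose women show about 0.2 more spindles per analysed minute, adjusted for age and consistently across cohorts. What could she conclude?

My first hesitation is that more than half of N2 gets discarded. Spindles affect amplitude and waveform shape, so trimming could remove some spindle-rich epochs and shift absolute density. But to manufacture this result, it would have to act differently by sex, by about 0.2 per minute, in every cohort. The limits are set within each person, the same fraction survives in both sexes, and broadband measures over a whole epoch mostly reflect slower activity and artefact. Equal retention doesn't prove identical selection, but I see little reason for a bias that large. Each person also keeps about 190 epochs, or roughly 95 minutes with standard scoring, which is ample for estimating density.

I also wonder whether the detector favours women, whose scalp EEG tends to be larger and whose spindles can be slightly faster. Thresholding against each person's average cancels overall amplitude scaling, and a frequency difference of a few tenths of a hertz is small beside the bandwidth of a typical spindle wavelet. Some contribution from spindles standing out more clearly against background remains possible, as with any threshold detector.

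I think she can conclude that women have a modestly higher density of detected central, predominantly fast spindles in clean N2 sleep, independent of age and reproducible across cohorts. The difference amounts to about 12 spindles per analysed hour. She should report it per retained minute, without extrapolating to whole-night totals or assigning a cause. Rerunning with lighter trimming would show its robustness, and I expect the difference to remain.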